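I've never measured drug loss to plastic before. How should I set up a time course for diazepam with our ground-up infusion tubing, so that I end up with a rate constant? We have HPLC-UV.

Use a separate glass vial for each time point and follow the loss from solution. Start with 50 mg of sieved tubing in 10 mL of 20 mg/L diazepam in saline, shaken in the dark at 25 °C with PTFE-lined caps. Keep any methanol from the stock below 0.5%.

Run a pilot at 1, 6 and 24 hours, and adjust the plastic mass to give 30 to 70% loss. Plasticised PVC takes up diazepam readily, while polyethylene takes up very little. Then run triplicates at 0, 5, 15 and 30 minutes and 1, 2, 4, 8, 24 and 48 hours, extending if needed to reach a plateau. Include drug without plastic to catch other losses, and plastic without drug to reveal interfering leachates.

Separate the liquid promptly with a glass pipette, centrifuging briefly if necessary, because syringe filters can bind diazepam. A C18 column with about 65:35 methanol and water at 1 mL/min, read at 230 nm, is a good starting method. Flush with strong solvent between batches to clear plasticiser.

Fit C = Ce + A*exp(-kt) by nonlinear regression, where Ce is the plateau concentration, leaving A free and omitting the time-zero point. Diffusion into fresh plastic often starts with a fast burst, so forcing the curve through the starting concentration can inflate k. Report the early drop (starting concentration minus Ce minus A) separately. With this much depletion, k is an apparent constant, so report it with the particle size and loading, since it depends on both. To predict losses during an infusion, you'll need to run intact tubing at the clinical flow rate, as grinding speeds uptake.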